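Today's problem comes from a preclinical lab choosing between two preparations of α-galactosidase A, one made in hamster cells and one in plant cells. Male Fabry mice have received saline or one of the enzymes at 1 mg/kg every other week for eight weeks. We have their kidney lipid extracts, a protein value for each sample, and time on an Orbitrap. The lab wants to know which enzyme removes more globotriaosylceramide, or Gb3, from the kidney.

Your instinct is to add up all the Gb3. But mouse kidney holds forms with one or two extra ceramide hydroxyls, and these hardly budge under infused enzyme. Imagine they make up 50 of 100 units. One enzyme takes the other 50 down to 4, and its rival takes them to 12. Your totals read 54 and 62, and you overlook a threefold difference.

So measure three classes, with zero, one and two extra hydroxyls, spaced 15.9949 Da apart. Cover roughly C16 to C26, including unsaturated chains, and settle your species list on pooled saline and treated extracts. Quantify against the internal standard, divide by protein, and sum each class for each mouse.

Now comes the step that matters most. Compare the enzymes on the non-hydroxylated sum, as a ratio of geometric means with its confidence interval. Then report 100 × treated/saline for every class and the total, because hydroxylated Gb3 is still storage.

The sharper ranking is expected from arithmetic but remains unproven, so check that your own hydroxylated classes stay near saline levels.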